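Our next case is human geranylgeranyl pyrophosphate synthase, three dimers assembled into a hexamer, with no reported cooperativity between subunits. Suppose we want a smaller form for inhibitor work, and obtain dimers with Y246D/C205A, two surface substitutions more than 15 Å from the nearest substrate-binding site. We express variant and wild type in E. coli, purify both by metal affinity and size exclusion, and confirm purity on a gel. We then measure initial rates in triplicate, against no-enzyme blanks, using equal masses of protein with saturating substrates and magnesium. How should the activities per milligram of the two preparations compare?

Let's follow one variant subunit from the ribosome. It folds in E. coli and pairs with its partner, forming the dimer that is the usual working unit of this enzyme family. It then fails to join two other dimers, but it still has its own substrate pocket and aspartate-rich magnesium-binding motifs.

Could it feel the substitutions at that pocket? Distant changes can affect catalysis, but we would need them to distort the fold or remove a contact essential for turnover. These are surface positions more than 15 Å away, the dimer remains intact, and there is no reported cooperativity suggesting dependence on its neighbours. A large effect is therefore unlikely.

Next we follow it through lysis, the metal column and the wait between steps. With some formerly buried surface exposed, it may be less thermally stable than the hexamer. To lower activity per milligram appreciably, though, a sizeable fraction must unfold. Cold handling gives it little reason to, and size exclusion removes aggregates. Once diluted into the assay, it meets saturating substrates and magnesium, which tend to stabilise it and mask modest affinity changes. It only needs to keep working for the minutes of an initial rate.

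Finally, we count sites. Each subunit carries one active site and has essentially the same mass in either form, so a milligram contains three times as many dimers as hexamers but the same number of sites. We should expect approximately equal activities per milligram, within ordinary variation between preparations.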